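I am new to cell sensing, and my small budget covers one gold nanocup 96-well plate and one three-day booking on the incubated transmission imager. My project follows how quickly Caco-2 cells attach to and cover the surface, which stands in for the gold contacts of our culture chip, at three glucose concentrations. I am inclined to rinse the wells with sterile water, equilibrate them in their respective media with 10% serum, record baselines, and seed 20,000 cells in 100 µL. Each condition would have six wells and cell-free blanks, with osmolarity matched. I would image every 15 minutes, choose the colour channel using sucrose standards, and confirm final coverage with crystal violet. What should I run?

With only one plate, I need the three conditions to stay what their labels say for the whole booking. Surface area looks adequate. My 20,000 cells on about 0.32 cm² should begin well below confluence, leaving room to see attachment and spreading. Many more would fill the surface too quickly, while far fewer might not cover it in three days.

Serum proteins will reach the gold before the cells and could slow attachment, but the chip's contacts will meet serum too. A collagen coating would make the surface a poorer stand-in, so I will leave it bare. Glucose and the balancing osmolyte will shift the refractive index, although baselines in each medium and matched blanks should handle that. The sucrose standards only identify a sensitive channel, and crystal violet will tell me whether the final signal tracks coverage.

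The medium itself is the weaker point. If my lowest condition is around 5 mM, 100 µL holds just 0.5 µmol of glucose. Assuming an average of 40,000 cells each using 0.1 to 0.2 pmol per hour, three days would consume roughly 0.3 to 0.6 µmol. That uptake is a guess, but it puts exhaustion within reach. Attachment in the first hours should be safe, whereas a late plateau could be starvation that I misread as a response to steady low glucose. The blanks would not reveal it, and feeding midway would disturb both the optical trace and loosely attached cells. A small volume also makes evaporation count for more.

I will run the planned layout with the same 20,000 cells in 200 µL, recording baselines and blanks at that volume, and fill the unused surrounding wells with sterile water. Cells will take a little longer to settle in every condition, and glucose will still drift, so I will report the concentrations as starting values.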